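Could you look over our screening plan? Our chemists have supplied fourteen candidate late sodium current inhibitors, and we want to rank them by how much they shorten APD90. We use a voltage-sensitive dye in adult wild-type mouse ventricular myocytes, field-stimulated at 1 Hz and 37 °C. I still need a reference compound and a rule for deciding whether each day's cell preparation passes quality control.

Most people would reach for 30 µM ranolazine and pass any preparation that shortens. That rule could discard your good preparations, because this treatment prolongs mouse APD90 while inhibiting late sodium current. It does so although mice have very little IKr, probably through other currents.

Make 10 µM eleclazine your reference instead. It is more selective and shortens APD90 in wild-type cells, whose basal late current seems large enough to affect repolarization.

The evidence is slim, so validate that response with your dye first. Record a baseline, add eleclazine or vehicle, and record again after equal intervals. Compute 100 × (APD90 after − APD90 before)/APD90 before for every cell. Repeat across several isolations, then choose a pass threshold that separates eleclazine's effect from vehicle drift.

Your candidates could behave like ranolazine, so measure late current in voltage clamp at the screening concentration before calling any of them inactive. If one inhibits the current but lengthens APD90, flag it for additional targets. Ranking by shortening alone would confuse potency with selectivity.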